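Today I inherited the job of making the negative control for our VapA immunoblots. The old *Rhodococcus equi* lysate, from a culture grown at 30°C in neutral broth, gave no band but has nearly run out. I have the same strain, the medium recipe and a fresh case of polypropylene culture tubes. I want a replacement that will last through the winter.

I cannot count on temperature alone to keep this lane blank. Growth in some plastic tubes induces vapA even at 30°C, so my negative could contain the very protein it should lack. I will grow both starter and final culture in glass, then blot before aliquoting.

Even if my predecessor used this tube product successfully, a fresh lot may behave differently. The effect has not been widely replicated, but I can check it by running several of these tubes beside glass at 30°C, equally filled and shaken. I will approve that lot number only if vapA transcript levels agree within replicate scatter.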